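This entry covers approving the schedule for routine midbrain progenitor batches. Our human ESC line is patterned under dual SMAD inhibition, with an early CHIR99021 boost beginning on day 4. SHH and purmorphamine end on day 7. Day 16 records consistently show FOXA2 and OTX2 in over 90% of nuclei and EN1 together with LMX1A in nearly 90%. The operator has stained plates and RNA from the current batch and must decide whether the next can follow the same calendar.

1. Read the EN1/LMX1A count first. Ending purmorphamine after a week is a concern when EN1 lags behind widespread FOXA2, LMX1A and OTX2. Here, co-expression is already near 90%, as can happen with an early WNT boost, so there is no shortfall for longer exposure to correct.
2. Keep the day 7 withdrawal. Extending treatment would probably add little to this line, and it has not itself been shown to improve grafts.
3. Complete the ordinary regional checks. Confirm that EN1-positive cells contain OTX2 and that GBX2 and KROX20 transcripts are low, because EN1 alone cannot distinguish midbrain from anterior hindbrain.
4. Approve the existing calendar when those checks pass. Continue fixing on day 16 and using all nuclei as the denominator, so that successive batches remain comparable.
5. Reserve the usual wells for maturation. Stain for TH, EN1 and FOXA2 to verify that the neurons keep the identity of their progenitors.
6. Log the double-positive percentage and reagent lots, so that any future drift can be traced, and start the next batch as planned.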